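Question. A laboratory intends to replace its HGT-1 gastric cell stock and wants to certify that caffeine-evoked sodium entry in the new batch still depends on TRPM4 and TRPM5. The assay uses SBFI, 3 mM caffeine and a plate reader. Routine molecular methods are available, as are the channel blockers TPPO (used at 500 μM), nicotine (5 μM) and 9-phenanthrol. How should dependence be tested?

Model answer. The tempting shortcut is to measure each component by what disappears when a reagent disables it. However, a reagent that also influences another contributor mixes that influence into the difference. Catalase, added to honey to destroy peroxide, can also weaken a second antibacterial ingredient, methylglyoxal, so peroxide receives too much credit.

Here the blockers take catalase's place, and everything else affecting the fluorescence takes methylglyoxal's. With TPPO the error happens to run towards too little credit, so a sound batch could be rejected as having lost TRPM5 function.

At 500 μM, this TRPM5 blocker produces a caffeine-sized rise on its own and about twice that with caffeine, perhaps by acting on other channels. Nicotine depresses resting sodium, while the TRPM4 blocker 9-phenanthrol overlaps the dye's spectrum. Certification should therefore rest on knockdown.

Silence each channel separately beside mock and non-targeting controls. A transcript reduction of 40–70% by qPCR can suffice. Give every group vehicle and caffeine, and compare 340/380 nm ratios at 30 minutes. Because caffeine adds only about 4%, use six wells per condition in at least four independent experiments. Pass the batch if each knockdown reproducibly reduces the response, typically by half or more.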